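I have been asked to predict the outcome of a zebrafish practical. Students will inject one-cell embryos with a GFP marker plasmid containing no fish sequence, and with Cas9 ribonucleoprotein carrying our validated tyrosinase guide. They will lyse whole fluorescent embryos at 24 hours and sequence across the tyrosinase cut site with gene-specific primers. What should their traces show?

The obvious fear is that beginners will miss with the needle, but choosing fluorescent embryos removes the missed injections. More interesting is that injected DNA and chromosomes will share one lysate. Whenever an assay counts an inert population along with a changing one, it reports too little change.

That would matter if the plasmid carried the target. Its cytoplasmic copies probably go unedited and can drown out nuclear indels, so I would need nuclei spun through sucrose and roughly double the Cas9 dose.

But an inert copy has to be amplified to dilute anything, and this plasmid has no tyrosinase sequence. Every template for these primers is chromosomal. I predict clean peaks up to about the cut site and overlapping peaks beyond it. The class can keep the usual genomic dose and lyse the embryos whole.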